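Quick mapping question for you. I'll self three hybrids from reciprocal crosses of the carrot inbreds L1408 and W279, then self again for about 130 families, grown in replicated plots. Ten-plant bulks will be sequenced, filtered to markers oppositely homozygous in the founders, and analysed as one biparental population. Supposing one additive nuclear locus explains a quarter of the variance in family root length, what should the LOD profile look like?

You should see one clear peak around the locus, at roughly LOD 8, comfortably above a permutation threshold of about 3.5 to 4. It should slope away over tens of centimorgans, with a support interval of roughly 10 to 20 cM, while unlinked regions stay mostly below 2 or 3.

For the height, I'm taking half of 130 and multiplying by −log10(0.75), which gives 8.1. Sampling could easily move that two or three units either way.

I do pause over pooling three hybrids from reciprocal crosses. But at markers oppositely homozygous in the founders, all three are heterozygous for the same alleles, so their progeny segregate alike. Their cytoplasms may differ, but the nuclear locus segregates within each, so a cytoplasmic effect wouldn't create or shift this peak. The bulks should work too, since ten F3 plants sample twenty allele copies and recover the F2 parent's genotype well at reasonable sequencing depth. Analysing it as one population is sound, and heterozygous families should fall midway between the homozygous classes.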